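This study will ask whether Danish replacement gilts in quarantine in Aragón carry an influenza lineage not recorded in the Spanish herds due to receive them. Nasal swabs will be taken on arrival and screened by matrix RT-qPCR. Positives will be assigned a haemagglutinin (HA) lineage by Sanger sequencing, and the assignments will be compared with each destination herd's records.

HA will be amplified with the pan-HA-SIV pool, using the cycling that belongs to it. Universal primers could leave an incoming lineage unidentified, because one set at least fails to read most positive swabs from European pigs, even at high viral loads. The pool restores about two thirds of the missing sequences.

Each 25 µL one-step SuperScript III/Platinum Taq reaction will contain 5 pmol of every primer in the avian-derived H1, human-derived H1, pandemic H1 and H3 pairs. After 30 min at 48°C and 2 min at 94°C, it will undergo 45 cycles of 30 s at 94°C, 30 s at 55°C and 40 s at 68°C, then 2 min at 68°C.

Because support for the pool comes from 2015–2016 viruses, we will first sequence about eight swabs below Cq 28, covering the expected lineages, with both primer systems and controls. Swabs above Cq 30 usually remain unreadable, and mixed infections may reveal only one lineage, so lineage-specific multiplex RT-qPCR will run alongside. We will report untyped gilts as unresolved and flag any lineage absent from the destination's records.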